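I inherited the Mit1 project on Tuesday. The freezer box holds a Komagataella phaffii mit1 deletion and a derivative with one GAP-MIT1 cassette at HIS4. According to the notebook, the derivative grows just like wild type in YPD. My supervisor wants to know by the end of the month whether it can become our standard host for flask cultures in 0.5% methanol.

My instinct is that GAP is strong, but the benchmark is native MIT1 after induction. That rises steeply just when GAP supply may sag, so YPD settles nothing. I should expect reduced AOX1 and DAS, sluggish growth and lingering formaldehyde.

So the real job is a titration. I need verified two-copy and perhaps three-copy siblings, plus the deletion rescued with MIT1's own promoter.

I'll collect RNA at zero, one, two, three and four hours for MIT1, AOX1, DAS and FLD1. ACT1 will be my reference, and the native rescue on glucose my only calibrator. I mustn't celebrate a good first hour.

The flasks need several days, with formaldehyde measured throughout. I'll combine equal volumes of supernatant and Nash reagent, wait 30 minutes at 30°C, and compare absorbance at 410 nm with 0.04–0.2 mM standards.

I'll recommend the smallest copy number with control-like growth and clearance. Two may suffice, though the evidence is slim. I'll also check three-hour transcripts at 0, 0.01, 0.1 and 1% methanol. That response will probably stay abnormal, so anyone needing it gets the native promoter.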